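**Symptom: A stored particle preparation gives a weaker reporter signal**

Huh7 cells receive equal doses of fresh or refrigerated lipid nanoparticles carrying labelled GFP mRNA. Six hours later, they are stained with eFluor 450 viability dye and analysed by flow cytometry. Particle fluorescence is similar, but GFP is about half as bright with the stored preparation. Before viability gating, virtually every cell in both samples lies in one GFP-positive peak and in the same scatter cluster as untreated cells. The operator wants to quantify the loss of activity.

**Assessment:** Normal uptake with weak expression sometimes reflects cell damage. This happens when lipid nanoparticles generate a separate population with low forward scatter and almost no reporter, part of which may pass an amine-reactive dye. Such cells need back-gating and a propidium iodide/Annexin V check before anyone interprets them as a delivery failure.

Here, virtually all cells express GFP and their scatter matches the untreated sample. There is no silent, shifted population pulling the signal down, so the standard analysis applies.

**Procedure:**

1. Exclude debris on forward and side scatter, and remove doublets using pulse area against height.
2. Select eFluor 450-negative cells, applying the same gates to both preparations.
3. Apply compensation from single-colour controls, and set the particle and GFP thresholds with the appropriate negative controls.
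4. Record viability, cell count, percentage positive, and median particle and GFP fluorescence for each well. Use GFP intensity as the main comparison, because the percentage positive is already at its ceiling.
5. Subtract the untreated median from each treated median. Divide the corrected GFP value for stored particles by that for fresh particles, and do the same for particle fluorescence.
6. Repeat with independent cultures and report both ratios with their variation. If a relative potency is needed, run a dilution series of each preparation and compare the doses giving equal expression. Look over scatter at each new dose or time, since damage depends on both.

**Interpretation:** Report that the stored preparation gives about half the expression at similar uptake under these conditions. The flow data alone do not identify the step affected. Degraded mRNA, less efficient endosomal escape and slower expression are all reasonable possibilities. Follow up with the usual checks of RNA integrity, encapsulation and particle size, and add a later harvest if timing matters.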